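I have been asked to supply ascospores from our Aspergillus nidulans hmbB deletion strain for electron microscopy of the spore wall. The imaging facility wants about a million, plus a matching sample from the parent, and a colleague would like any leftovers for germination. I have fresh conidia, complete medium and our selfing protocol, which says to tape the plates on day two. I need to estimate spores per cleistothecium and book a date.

Our protocol would leave me picking tiny bodies with perhaps a hundred spores each, if any. Simply omitting the tape won't help, because this mutant also fruits poorly on ordinary unsealed plates. It seems to need intermediate oxygen restriction.

So I'll pour 40–45 mL per 9 cm dish, leave the colonies free edges, and incubate with lids on, never sealed, at 37 °C in darkness. I'll pick from the perimeter, where the few full-sized cleistothecia form.

Timing matters next. I expect about a thousand spores per body at two weeks, ten thousand at four and a hundred thousand at six. A million therefore means roughly a hundred bodies at four weeks or ten at six. I'll book imaging for week six and watch for drying. Those leftovers will be essentially dead, so my colleague needs separate plates harvested by week four, and should plate at least 100,000 spores.

The evidence is limited, so I'll run taped and ordinary unsealed plates alongside, and count ten cleaned bodies individually before trusting my estimate.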